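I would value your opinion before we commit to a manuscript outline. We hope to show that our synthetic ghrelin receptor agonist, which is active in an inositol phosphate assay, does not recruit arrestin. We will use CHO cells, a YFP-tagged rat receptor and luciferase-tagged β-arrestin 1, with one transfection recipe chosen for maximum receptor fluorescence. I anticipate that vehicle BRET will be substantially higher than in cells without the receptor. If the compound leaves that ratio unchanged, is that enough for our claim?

No, because a flat response on a raised baseline could be a hidden response. With human P2Y1-Venus and β-arrestin 2 in HEK293T cells, abundant receptor recruits arrestin ahead of the ligand and masks the agonist. Your receptor, arrestin and cells differ, so treat this as a risk to test.

Prepare transfections with your planned receptor amount, tenfold less and a hundredfold less, all with identical arrestin plasmid. Add a set with tagged arrestin only, and make sure donor luminescence is constant. At every level, measure vehicle, your compound and an inverse agonist for your receptor, with ghrelin as a positive control. Judge the baseline against arrestin alone and the ligands against vehicle.

If the inverse agonist lowers the high baseline and your compound gives a rise with less receptor, expression was concealing recruitment and the claim is wrong. If the baseline is low and nothing responds at any level, masking is unlikely, but the assay may not detect recruitment. Report no detectable recruitment only if your compound stays flat across the series while ghrelin gives a clear, reproducible rise.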